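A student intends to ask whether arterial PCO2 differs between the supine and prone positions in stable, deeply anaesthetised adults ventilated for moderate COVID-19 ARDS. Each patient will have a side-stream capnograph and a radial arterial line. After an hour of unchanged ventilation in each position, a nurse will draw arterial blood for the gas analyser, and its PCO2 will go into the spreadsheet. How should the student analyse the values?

Most people would start by subtracting each patient's supine value from the prone value, and that is correct here.

**1. When would the recorded values mislead?**

They would mislead if ordinary end-tidal readings stood in for arterial ones. Dead space dilutes exhaled gas, leaving it roughly 11 mm Hg low in such patients. A 10-second inspiratory hold followed by a 4-second expiration removes that average shortfall and reads about 1–2 high, although it does not prove that dead space has gone.

**2. Does this student need that manoeuvre?**

No. Every value comes from arterial blood taken during steady ventilation. The capnograph contributes nothing to the spreadsheet, so dilution of the breath cannot bias the measurement. A post-hold estimate would only replace a direct result with one that might be 8 mm Hg out.

**3. What should the analysis be?**

Use the analyser's values without adjustment. Calculate prone minus supine PCO2 for each patient, and report the mean paired difference with its confidence interval.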